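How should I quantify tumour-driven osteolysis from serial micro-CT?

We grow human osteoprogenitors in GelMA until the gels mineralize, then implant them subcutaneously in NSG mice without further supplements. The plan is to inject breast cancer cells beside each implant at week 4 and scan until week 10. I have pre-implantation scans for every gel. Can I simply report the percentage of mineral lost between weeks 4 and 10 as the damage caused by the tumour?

No, because those gels may lose their mineral with no tumour present. Without an osteoinductive factor, expect them to be detectable for roughly three weeks, with little left from around week 5. Your readout would count that background resorption as cancer damage. Tumour-free controls would expose the problem, but if both groups approach zero you will have nothing to compare.

For a ten-week experiment, add BMP-2 at implantation so that persistent bone forms, and confirm it by CT before injecting cells. Give the tumour-free controls the same dose. The host may supply part of that bone, so check its origin before calling it human.

Calculate mineral content as mineralized volume multiplied by mean mineral density, using a fixed threshold and a hydroxyapatite phantom. Divide each implant's later values by its value at injection, and compare those ratios between groups.

If BMP-2 is unacceptable, redesign the experiment to finish by week 3. Support for that cutoff is sparse, so first follow a few tumour-free implants weekly through week 5 to find your own window.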